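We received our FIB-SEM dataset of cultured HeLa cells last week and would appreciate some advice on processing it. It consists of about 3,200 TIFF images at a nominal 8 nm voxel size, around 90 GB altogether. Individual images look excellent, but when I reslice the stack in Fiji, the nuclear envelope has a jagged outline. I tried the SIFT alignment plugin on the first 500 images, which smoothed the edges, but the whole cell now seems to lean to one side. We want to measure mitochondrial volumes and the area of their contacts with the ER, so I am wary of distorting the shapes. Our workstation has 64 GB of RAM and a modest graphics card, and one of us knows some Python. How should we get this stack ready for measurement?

Realign from the originals. The jaggedness is slice jitter, and the lean probably comes from SIFT accumulating errors or following the cell's changing shape.

1. Open a virtual stack and crop to fit memory.
2. Align using translation only, ideally on fiducial marks or the flat substrate.
3. Refine with AMST (Alignment to Median Smoothed Template) in Python. Without landmarks, first subtract a running average from the cumulative SIFT shifts, which removes the lean but leaves real drift uncorrected.
4. Check both reslices, the tilt correction and actual slice spacing, since 8 nm is nominal.
5. Segment in chunks, trying MitoNet at 16 nm for mitochondria and ilastik at 8 nm for ER.

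Measure contacts on full-resolution meshes with a fixed gap, such as 30 nm, because counting voxel faces inflates areas.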